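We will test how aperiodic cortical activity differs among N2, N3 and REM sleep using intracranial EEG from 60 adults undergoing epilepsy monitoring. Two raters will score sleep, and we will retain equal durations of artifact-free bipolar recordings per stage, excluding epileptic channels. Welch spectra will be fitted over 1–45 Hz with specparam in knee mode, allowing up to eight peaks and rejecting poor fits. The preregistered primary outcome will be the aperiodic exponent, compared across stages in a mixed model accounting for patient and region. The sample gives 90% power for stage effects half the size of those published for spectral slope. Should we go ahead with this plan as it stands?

We have the usual problems covered. Equal durations keep spectral precision comparable, bipolar derivations limit reference contamination, and the mixed model handles clustered electrodes. Epilepsy and medication limit generalization, but we exclude epileptic channels and compare stages within patients. Eight peaks should accommodate spindles and other rhythms.

Our power estimate, though, assumes that a published difference in slope will reappear as a difference in the knee-mode exponent. Those are different quantities. A straight-line slope averages over the plateau and the falling part of the spectrum, whereas our exponent describes the fall above the bend.

Suppose we draw two spectra, both with exponent 3, and put the knee at 2 Hz for N3 and 10 Hz for REM. Between 1 and 45 Hz, the first falls about four decades in power and the second about two. Straight-line fits would show a large stage effect, while our model would fit both perfectly and correctly return identical exponents. This is physiologically plausible, because the knee reflects a characteristic timescale, and slow fluctuations become much more prominent in deep sleep. We could therefore get a null primary result despite a major aperiodic change, and neither sixty patients nor rejecting poor fits would help.

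We also have less than a decade of spectrum above a 10 Hz knee, so knee and exponent estimates can trade off. Switching to fixed mode would probably recover the familiar effect, but would mix together the two changes we want to distinguish.

As written, we run a real risk of missing the stage difference, so we should amend the preregistration before going ahead. We make knee frequency, converted to hertz, co-primary with the exponent, correcting for two outcomes. We then recalculate power by passing simulated knee and exponent shifts through our pipeline, including N3 knees near or below the 1 Hz limit.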